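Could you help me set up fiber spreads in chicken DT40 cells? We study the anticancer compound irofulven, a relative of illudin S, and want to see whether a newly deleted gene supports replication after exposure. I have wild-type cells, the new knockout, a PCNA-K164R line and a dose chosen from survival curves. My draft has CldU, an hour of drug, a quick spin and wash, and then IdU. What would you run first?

Each track records how much DNA a fork made while that label was available. Your IdU pulse would capture only the first moments after exposure, yet irofulven, like illudin S, undergoes reductive activation. With illudin S, the replication defect builds for hours after removal, so your draft risks missing a real phenotype.

I would begin by finding out how long to wait, using wild type and PCNA-K164R. Label with 25 µM CldU for 30 minutes, wash, and treat for an hour. Resuspend the washed cells in fresh medium and hold portions for zero, one or three hours. Then supply 250 µM IdU for 30 minutes and collect in cold PBS. Match every genotype and interval with a vehicle culture.

Accept that the colors will often lie apart. Treat them as two populations and take the ratio of their median lengths, IdU over CldU, which should be about one in vehicle.

Test your knockout at the earliest interval that clearly resolves PCNA-K164R from wild type. Three hours is only a starting estimate borrowed from illudin S in human fibroblasts, and activation capacity varies. Much longer waits may add fork collapse to the slowing.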